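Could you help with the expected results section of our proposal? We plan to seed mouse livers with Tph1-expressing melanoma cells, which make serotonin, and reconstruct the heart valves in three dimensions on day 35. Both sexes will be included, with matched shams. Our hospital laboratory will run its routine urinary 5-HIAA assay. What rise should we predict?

Notice that your assay needs two things to happen: the hormone must be made, and then processed in one particular way. A test built like that stays silent whenever the second event lags, however real the first. T cell screens have this weakness. Cells that recognise healthy tissue can discharge their granules while producing hardly any TNFα, probably because cytokine production has a higher threshold, so TNFα alone makes them look harmless.

Your equivalent of TNFα is 5-HIAA. It can rise too little to distinguish from sham even when right valve volumes roughly double, perhaps because mice also dispose of serotonin by glucuronidation. Promise a large increase, and a sound model might miss its milestone.

Base the milestone on urinary serotonin, where a severalfold rise is plausible. Use individual metabolic cages for the last 24 hours, freeze the urine promptly, and measure unconjugated serotonin and creatinine. Report the log of their ratio against shams and against valve volume. Not every lab finds this gap, so write in a pilot of both analytes.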